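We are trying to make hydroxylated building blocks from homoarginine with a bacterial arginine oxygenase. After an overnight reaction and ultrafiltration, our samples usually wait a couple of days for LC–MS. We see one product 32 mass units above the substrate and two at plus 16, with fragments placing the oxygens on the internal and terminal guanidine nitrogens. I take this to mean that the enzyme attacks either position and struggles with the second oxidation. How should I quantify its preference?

First find out whether your plus-16 compounds come before or after the plus-32 compound. Dihydroxyarginine can fall back to monohydroxy forms spontaneously. If your analogue does too, simple peak ratios will understate the second oxidation and can make a selective enzyme look indiscriminate. This is an extrapolation from limited evidence on arginine, so test it directly.

Measure a fresh, quenched filtrate at once, using an internal standard and calibrated, isomer-specific transitions. Store it on the bench and repeat the measurement that evening, the next day and after seven days. A plus-16 species that gains as plus-32 fades has a chemical source.

To size that source, fit the plus-32 concentration to D(t) = D₀exp(−kt). For each isomer, divide its gain by the loss of D to get f. Multiply f·k by the area under a promptly sampled curve of D against time, covering reaction and handling. This approximates the amount due to decay, though the rate may differ before quenching.

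Quantify preference from short reactions injected promptly, where that contribution is smallest.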